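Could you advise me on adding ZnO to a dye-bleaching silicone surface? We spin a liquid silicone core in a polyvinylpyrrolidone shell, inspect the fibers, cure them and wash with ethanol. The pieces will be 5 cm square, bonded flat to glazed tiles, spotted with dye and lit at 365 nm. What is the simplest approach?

People usually worry that ZnO does little under room lighting, but your ultraviolet lamp takes care of that. I paused instead over inspecting an unfinished product, since passing an easy test can conceal failure at a harder one. A cell may let in the small dye ethidium without opening a pore wide enough for larger dyes. Similarly, fibers spun with ZnO in the shell can look perfect yet merge into a film by the end of washing. Anyone needing breathability should cure and wash first, then graft under UV.

Nothing has to flow through a coating on glazed tile, though, and such films still degrade dye well. Go ahead and disperse ZnO in the shell solution at 5–16 wt% of its solids, starting low because extra loading barely changes what remains. Cure for 24 hours at 100 °C, fix the particles with two hours of 365 nm light at 5 mW/cm², then wash and run your dye test.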